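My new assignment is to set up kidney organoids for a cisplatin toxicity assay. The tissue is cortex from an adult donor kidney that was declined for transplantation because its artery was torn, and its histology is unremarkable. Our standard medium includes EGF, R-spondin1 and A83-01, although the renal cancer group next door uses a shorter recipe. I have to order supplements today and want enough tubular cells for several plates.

Is there any reason to copy the shorter recipe? Cancer groups leave out R-spondin1 and A83-01 because a kidney tumour specimen carries normal epithelium that can take over the culture. Those two supplements help the normal cells, while adult renal carcinoma cells generally manage without them as long as they have EGF. Withdrawing factors from tumour and normal cultures side by side is how one finds such a difference.

My tissue is healthy donor cortex, and normal tubular epithelium is exactly what I want. I have no tumour population to protect, and removing those supplements would just slow my own cells. I will order all three and follow our standard protocol.

That means digesting the cortex, embedding the tubule fragments in Matrigel and feeding with the full medium, with 10 µM Y-27632 at the start to help survival. I will freeze an early passage and confirm tubular markers, including the transporters relevant to cisplatin uptake. Then I can run the dose series against vehicle controls at matched passages.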